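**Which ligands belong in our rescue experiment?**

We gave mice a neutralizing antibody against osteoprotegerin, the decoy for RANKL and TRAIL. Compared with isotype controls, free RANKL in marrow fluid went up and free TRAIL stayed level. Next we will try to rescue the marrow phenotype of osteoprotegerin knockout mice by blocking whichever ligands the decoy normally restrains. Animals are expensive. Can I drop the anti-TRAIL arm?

**Best answer:** Keep it until you know whether your antibody pulls TRAIL off osteoprotegerin. An antibody can release one ligand while another stays bound, even at overlapping sites. Your knockouts will sequester neither, so you could be discarding a ligand that matters in them. Selective release rests on thin evidence from another receptor, but checking costs little.

Preload blocked, osteoprotegerin-coated wells with TRAIL or RANKL, trying 2 ng/ml for two hours at room temperature. Only afterward add antibody around your marrow exposure, alongside isotype and ligand-only controls. Keep ligand constant, wait about six hours, wash, and detect what remains. Using unsaturated, background-corrected readings, release equals 1 − (antibody / isotype). Separately, verify that antibody leaves your ELISA standards unaffected and that excess decoy suppresses their signal.

If TRAIL resists release, your flat result gives no reason to cut the arm. Measure free TRAIL in knockout and wild-type marrow before deciding. If it comes off readily, prioritizing RANKL is more defensible, although rapid clearance could still hide released TRAIL.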